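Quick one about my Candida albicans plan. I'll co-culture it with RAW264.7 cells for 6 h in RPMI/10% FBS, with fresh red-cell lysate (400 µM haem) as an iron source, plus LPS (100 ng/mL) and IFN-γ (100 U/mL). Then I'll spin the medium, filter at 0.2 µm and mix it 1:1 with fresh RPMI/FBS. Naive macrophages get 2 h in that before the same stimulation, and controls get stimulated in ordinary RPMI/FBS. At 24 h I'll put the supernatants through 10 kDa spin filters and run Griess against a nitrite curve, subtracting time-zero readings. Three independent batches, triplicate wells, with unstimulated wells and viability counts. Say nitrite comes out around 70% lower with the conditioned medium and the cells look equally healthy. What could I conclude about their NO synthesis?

You couldn't conclude that they make less NO, because haemoglobin carried over from the lysate could explain the whole drop.

Haemoglobin passes a 0.2 µm filter, so your treated cells get up to 200 µM haem while the controls get none. Oxyhaemoglobin converts NO almost instantly to nitrate, which Griess doesn't detect, and it oxidises nitrite more slowly too. Activated RAW cells typically accumulate a few tens of micromolar nitrite in 24 h, so even if much of the haemoglobin has oxidised, there should be enough left to intercept most of it. The 10 kDa spin removes the colour interference, but by then the nitrate has already formed. Time-zero subtraction and viability counts won't reveal this loss.

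Add a control medium prepared identically, including lysate, but without Candida. Then measure nitrite plus nitrate after reduction, using a low-nitrate medium throughout, since RPMI contains roughly 0.8 mM nitrate. Alternatively, follow the conversion of labelled arginine to citrulline. A fall in either measure against the matched control would support reduced synthesis.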